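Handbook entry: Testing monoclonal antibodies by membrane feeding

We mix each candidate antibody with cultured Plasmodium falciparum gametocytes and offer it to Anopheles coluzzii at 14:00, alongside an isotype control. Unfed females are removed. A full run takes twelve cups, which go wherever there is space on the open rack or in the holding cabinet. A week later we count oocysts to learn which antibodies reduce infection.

Give all twelve cups identical lighting.

1. Darken them for three hours before feeding, feed under foil, and box them for about 18 hours afterwards. Such darkness raises oocyst prevalence and intensity, so lit antibody cups can falsely appear protected beside dark controls.
2. Do this even with simultaneous feeds and engorged females, because the effect persists at the same hour with similar meals.
3. Resume the 12:12 cycle together, so exposure stays matched.

The evidence comes from one laboratory. Check the effect locally with dark and lit control cups.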